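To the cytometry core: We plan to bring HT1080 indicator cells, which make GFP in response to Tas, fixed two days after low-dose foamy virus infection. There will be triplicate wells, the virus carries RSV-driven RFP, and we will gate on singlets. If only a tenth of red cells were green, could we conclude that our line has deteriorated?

Reply: Your green signal needs a further event after infection, and such tests miss true positives that stop short of it. Weak wall-cutting enzymes can likewise leave no cleared band in a gel, probably because the cut wall still holds together. Here Tas must start from a weak promoter, while RFP shines even from silent or defective genomes, so you could discard a healthy line.

About 10% overlap is normal under these conditions. A Tas-linked marker gives far more only because it hides the inactive majority. With 1% red cells, allow 400,000 events for 400 double positives. To test the line itself, deliver linked RFP and Tas from a constitutive promoter in an unrelated vector. Most red cells should then turn green.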